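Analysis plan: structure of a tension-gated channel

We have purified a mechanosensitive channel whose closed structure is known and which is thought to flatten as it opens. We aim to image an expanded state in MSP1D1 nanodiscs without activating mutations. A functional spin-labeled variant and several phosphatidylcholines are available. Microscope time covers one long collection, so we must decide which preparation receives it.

The lead candidate will be DSPC, with DOPC in the same scaffold as the control. Choosing the thinnest bulk bilayer can mislead in discs: long, saturated DSPC favors flattened MscL, whereas DMPC and DOPC leave it closed.

We will assemble for 40 minutes at room temperature and remove detergent overnight at 4 °C, far below DSPC's melting point of about 55 °C. Sparse lipid stretched across a fixed area may supply tension, so we will avoid warming or adding lipid to improve yield. That explanation is unproven, and the effect is known for only one channel.

DEER will therefore decide what we image. We will normalize each measured distribution P and the simulated closed distribution Q to sum to one, then calculate the overlap, Σ√(PQ), and earth mover's distance, Σ|F_P − F_Q|Δr, where F is cumulative probability and Δr is bin width. A preparation advances if it reproducibly shows lower overlap and greater distance than the control. Initial classification will impose no symmetry, and flattened classes with wider pores will be reported as expanded.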